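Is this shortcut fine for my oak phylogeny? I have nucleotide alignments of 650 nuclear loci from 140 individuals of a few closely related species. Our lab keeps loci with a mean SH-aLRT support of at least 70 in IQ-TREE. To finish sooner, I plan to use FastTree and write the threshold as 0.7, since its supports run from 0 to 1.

Rescaling doesn't make the two supports equivalent. In core genes of closely related bacteria, FastTree's can average so much higher that an IQ-TREE cutoff removes almost nothing. Treat that as a risk for your oaks.

Keep IQ-TREE with ModelFinder, `-fast` and SH-aLRT, and check what fraction of loci passes. If you really need FastTree, first score 30–50 loci in both programs on the same scale and compare their rankings and pass decisions. Carry 0.7 over only if the decisions agree.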